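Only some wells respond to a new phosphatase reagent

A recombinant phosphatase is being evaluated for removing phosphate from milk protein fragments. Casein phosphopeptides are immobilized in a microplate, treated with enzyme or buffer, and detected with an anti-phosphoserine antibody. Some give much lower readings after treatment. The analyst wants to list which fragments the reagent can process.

Verify the low wells first. Adsorbed enzyme can cover phosphoserine and lower the reading while the phosphate remains attached, which a buffer control cannot reveal. Treat matching wells with the same concentration of an inactive mutant. Any drop there needs an explanation other than that enzyme's catalysis. Use an antibody against the reagent to detect retained protein. Then react the responding fragments in solution, including a known substrate and a randomly selected nonresponder, and follow both peptide forms over time by HPLC. List a fragment as processed only if dephosphorylated product appears.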